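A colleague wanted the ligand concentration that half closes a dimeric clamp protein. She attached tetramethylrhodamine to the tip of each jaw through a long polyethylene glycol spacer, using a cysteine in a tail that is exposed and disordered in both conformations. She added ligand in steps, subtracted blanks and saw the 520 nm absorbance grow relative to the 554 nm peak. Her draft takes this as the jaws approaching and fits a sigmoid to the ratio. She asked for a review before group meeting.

Keep the analysis and present the fitted midpoint. The band at 520 nm comes from pairs of rhodamines stacked face to face, and bringing the jaws together gives these dyes more chances to pair.

That reading becomes unsafe when dyes with almost no linker sit on a tightly packed, rigid structure. They can then be close yet unable to align, and opening may free them enough to increase stacking. For such a construct, I would ask for homo-FRET anisotropy, supported by a sparsely labeled control and lifetimes, before accepting any direction of movement.

Her dyes hang from long spacers on tails that remain disordered throughout. They can turn toward each other whether the clamp is open or shut, so there is no packing restraint for opening to release. The ordinary link between closeness and stacking is reasonable here.

She should show A520/A554 against the logarithm of ligand concentration, include both plateaus, and give the midpoint with its uncertainty as the apparent half-closing concentration. The draft can go ahead.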